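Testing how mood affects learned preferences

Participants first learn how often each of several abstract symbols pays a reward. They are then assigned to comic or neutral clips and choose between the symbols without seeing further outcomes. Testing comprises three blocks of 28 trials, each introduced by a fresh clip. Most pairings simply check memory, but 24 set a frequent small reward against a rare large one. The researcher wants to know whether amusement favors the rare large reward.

The most valuable testing time comes directly after the first clip. Later clips may amuse participants just as much, yet shift their symbol choices far less. Placing eight diagnostic pairings in each block could thus remove nearly half of the measurable effect.

Schedule all 24 in block one, with at most four memory checks, and defer the remaining checks. Register the first-block comparison between groups as the primary analysis.

A simple calculation shows the benefit. Suppose the effect halves with each block. Equal shares then deliver (1 + 0.5 + 0.25)/3, or about 58%, of its initial size. Required enrollment rises with the inverse square of that fraction, to almost three times what the concentrated schedule needs.

Halving is only a working assumption, because evidence on the rate is sparse. To assess persistence, counterbalance diagnostic pairings across pilot blocks, plot the group differences, and fit a mixed-effects logistic regression with group, block and their interaction. With the first block coded zero, the group term estimates the starting effect and the interaction describes its change. Amusement ratings cannot substitute for this check.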